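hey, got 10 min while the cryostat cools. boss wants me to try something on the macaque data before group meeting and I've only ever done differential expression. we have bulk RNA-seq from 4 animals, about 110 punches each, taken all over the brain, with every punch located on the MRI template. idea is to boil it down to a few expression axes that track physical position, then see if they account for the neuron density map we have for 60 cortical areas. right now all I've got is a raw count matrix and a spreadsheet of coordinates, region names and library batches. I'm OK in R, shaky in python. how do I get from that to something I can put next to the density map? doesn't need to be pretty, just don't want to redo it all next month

I'd run partial least squares (PLS) on all the punches with expression predicting x, y and z, then average the component scores by cortical area and compare those with density. It all works in R.

- Normalize as usual in edgeR: drop poor libraries, run filterByExpr with broad region as the group, then take TMM log-CPM. Check a PCA for outliers and mislabeled punches.
- Tabulate batch against animal and region. Remove animal and batch effects with limma's removeBatchEffect, protecting broad region in the design. If batches coincide with regions, correction can't separate them, so flag that at the meeting.
- Fit plsr from the pls package with scaled genes, standardized coordinates and three components to start. If you sampled both hemispheres, use distance from the midline for x, since expression is largely symmetric.
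- Leave out one animal at a time to check that coordinates are predicted well and the gene weights recur. Random splits of punches will flatter the model. Signs are arbitrary, and similar components can swap order.
- Assign cortical punches to the density map's own parcellation. Average scores within each animal and area, then across animals, leaving unsampled areas missing.
- Regress density on the three scores. Compare R² with that from a few thousand surrogate density maps that preserve spatial autocorrelation, using msr in adespatial, because ordinary p-values will be too small.

Keep cerebellum, striatum and the other noncortical punches in the fit, even if the scores separate structures. Cortex is comparatively uniform, and those contrasts can help PLS find axes that also run through it, so judge the scores by their pattern within cortex. The benefit is uncertain for macaque neuron density, so keep a cortex-only version as a check and bootstrap the difference in R². Also try predicting density from coordinates alone, to see whether expression adds anything beyond position.

For group meeting, show three scatterplots of score against density, with V1 labeled, as its very high density can carry a correlation by itself. To avoid redoing things, use one script with the sample filter at the top, and save the gene means, SDs and fitted model.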